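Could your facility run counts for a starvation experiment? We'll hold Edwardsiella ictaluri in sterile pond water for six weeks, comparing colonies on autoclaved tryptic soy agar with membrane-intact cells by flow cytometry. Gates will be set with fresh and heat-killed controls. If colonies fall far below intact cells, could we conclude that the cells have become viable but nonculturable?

Badly placed gates would be the standard objection, but your live and killed controls address it.

What remains is that "nonculturable" would rest on one medium, tested with widely separated cells. Where a medium is mildly toxic, cells that would cope as a group can fail individually, although they would grow on a gentler one.

On brain-heart infusion (BHI) agar, this species can give patches instead of single colonies, probably because of peroxide formed by heat or light. I can only suspect the same of tryptic soy agar. If it applies, you would undercount culturable cells and attribute to dormancy a gap made by the plates.

On BHI agar, 100 U/mL bovine liver catalase restores isolated colonies. We should therefore pour your agar with and without that dose, adding it at 45–50 °C, and spot both fresh and starved cells, with catalase BHI alongside. Equal, well-separated counts would clear your medium of this suspicion. If the enzyme raises recovery, we'll use it in every counting plate, including the reference for any selective agar, and only the gap remaining on catalase plates could support your interpretation.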